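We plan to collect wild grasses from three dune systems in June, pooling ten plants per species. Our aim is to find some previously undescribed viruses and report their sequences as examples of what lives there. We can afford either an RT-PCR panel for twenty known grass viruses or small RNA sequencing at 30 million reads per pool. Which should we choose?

Best answer: Pooled sequencing does rely on a host response, and such methods overlook positives that don't mount it. A mostly infected pool can give a blank library, possibly because silencing is weak. That ruins prevalence estimates, since a strong pool sets no detection limit for the others.

For that error to arise, however, you must treat a blank as absence or turn reads into counts. You only want examples of new viruses, and discovery is what this method does well. The panel is confined to what its primers recognise. Go with sequencing, assemble contigs, search an up-to-date database and describe your finds. You needn't test individual plants or chase the blank pools.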